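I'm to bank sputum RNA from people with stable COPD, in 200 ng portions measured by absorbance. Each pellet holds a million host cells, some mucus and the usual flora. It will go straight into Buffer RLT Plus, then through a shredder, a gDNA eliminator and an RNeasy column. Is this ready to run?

Decay during storage of the pellets isn't a concern, since they are lysed at once. But I'm asking one treatment to open things with very different coverings, and whatever stays shut escapes the next reagent. In tadpole tails, the notochord stains well when freshly cut and poorly once healing seals it, even with RNA inside.

My sealed compartments are probably the bacteria. The eliminator captures only released DNA, and sputum prepared this way retains bacterial DNA. Absorbance would count it, so I'd bank less RNA than the labels claim.

Homogenising the human cells isn't enough. I'll vortex each pellet in the lysis buffer for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, spin at 12,000 × g for 1 minute, and load the supernatant onto the eliminator. That can make bacterial DNA undetectable without repeated DNase, which degrades RNA. Universal bacterial PCR without reverse transcription should then give no band.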